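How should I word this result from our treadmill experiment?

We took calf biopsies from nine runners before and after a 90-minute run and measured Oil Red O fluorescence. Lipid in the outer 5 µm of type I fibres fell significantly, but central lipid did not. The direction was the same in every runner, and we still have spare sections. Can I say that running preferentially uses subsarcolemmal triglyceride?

Not yet. Oil Red O can produce exactly that picture when BODIPY 493/503 would show comparable depletion in both regions. Background may mask droplets, and membrane staining may inflate the edge. A bias common to all your slides will happily repeat in every runner.

Use the spares. With each runner's pair on one slide, fix, label laminin and fibre type, and add BODIPY for 20 minutes in the dark. Image by the next day, exciting at 488 nm and reporting your emission range. Calculate 100 × stained area / region area at a fixed threshold in at least 13 fibres per type per biopsy. Try a 2 µm band too, as it may match the subsarcolemmal pool better. Then test the region-by-time interaction directly.

If the centre also falls, drop the peripheral-only story. The evidence favouring BODIPY is slim, so use electron microscopy if much depends on it. Without either check, write: "Peripheral Oil Red O staining decreased, although central depletion may have been missed." Your whole-fibre trend is on firmer ground.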